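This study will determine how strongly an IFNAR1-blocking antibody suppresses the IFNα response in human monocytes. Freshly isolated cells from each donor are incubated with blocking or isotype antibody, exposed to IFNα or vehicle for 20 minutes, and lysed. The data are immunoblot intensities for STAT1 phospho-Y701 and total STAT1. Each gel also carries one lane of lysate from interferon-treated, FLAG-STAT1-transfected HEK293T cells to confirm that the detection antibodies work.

The analysis will use conventional within-donor comparisons. Phosphorylation that bypasses the receptor can occur in cells transiently overexpressing STAT1, where it could make an effective blocker seem weak. Here, the only overexpressed protein is in the detection control, which enters no calculation. All experimental lanes contain the monocytes' native STAT1, so no expression titration or added knockout line is required.

1. Each background-subtracted phospho-Y701 intensity will be divided by total STAT1 from the same sample, using unsaturated images.
2. For each antibody condition, the response will be the IFNα ratio minus its matching vehicle ratio.
3. Percent inhibition will equal 100 × (1 − response with blocker / response with isotype).
4. Individual donor values will be reported with their mean and 95% confidence interval.

A gel will be rerun if its detection control fails. Donors with no measurable response under isotype antibody will be listed separately, because inhibition cannot be calculated for them. A reduced response with the blocker will be interpreted as reduced signaling through the receptor.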